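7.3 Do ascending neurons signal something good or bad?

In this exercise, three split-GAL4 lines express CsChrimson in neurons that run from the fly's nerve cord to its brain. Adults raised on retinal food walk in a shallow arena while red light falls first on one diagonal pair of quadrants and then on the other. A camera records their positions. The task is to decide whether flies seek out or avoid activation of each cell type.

An even distribution of flies does not demonstrate indifference to activation. Effector-carrying empty split-GAL4 flies can gather in red light, so aversive neurons may merely pull the score back to zero. Comparing scores with zero misstates every effect by the whole baseline preference, however many trials are run.

Cross a stock with both empty hemidrivers to your CsChrimson stock, and test the offspring between experimental groups with identical rearing, retinal and lighting. Do not substitute empty conventional GAL4, which can lack the attraction. The offset is not widely documented, and only your own control will tell you its size.

For each group, calculate PI = (number lit − number unlit) / total, averaged over the last five seconds of both illuminations. Subtract the mean control PI from each line's mean. This difference has standard error √(s₁²/n₁ + s₂²/n₂), with s the standard deviation and n the number of groups for each genotype. After correction for three comparisons, a line reliably below the control shows relative avoidance, and one reliably above it shows relative approach.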